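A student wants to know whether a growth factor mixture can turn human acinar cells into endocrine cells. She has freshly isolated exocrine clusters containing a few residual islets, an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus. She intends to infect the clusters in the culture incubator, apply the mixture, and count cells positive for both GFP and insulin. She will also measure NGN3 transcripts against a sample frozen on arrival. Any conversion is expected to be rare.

A cell enters this lineage trace only if its amylase promoter is still active once the vectors have arrived, and at 37°C that activity falls quickly.

**1. Why might her plan miss real conversion?**

During warm infection, the cells are already becoming duct-like, so many receive the vectors without making enough Cre. If they later produce insulin, they lack GFP and cannot be told from residual islet cells. With few cells marked, a rare conversion may go unseen. Cold keeps the cells acinar while allowing adenoviral transduction, which makes a long exposure possible without sacrificing the promoter.

**2. How should she mark the starting population?**

That same day, she should rinse the undissociated clusters twice with PBS, with five minutes of settling each time, and transfer them to chilled, serum-free Advanced RPMI containing antibiotics. Each vector is added at a volume of 100 × cell number ÷ infectious titre.

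The decisive step is a whole night at 4°C, as a brief chill can do worse than a brief warm infection. She then washes out the virus, adds about 10 mL of medium with 5% fetal bovine serum per 100 µL of settled tissue, and cultures at 37°C with fresh medium on alternate days. GFP is scored against nuclei about five days after rewarming. Labelling may approach 30%, so most cells will still be unmarked.

**3. What must she check before claiming conversion?**

Treated and untreated cultures need identical cold exposure. Several cold days can injure islets and raise NGN3 severalfold, so the arrival sample alone is an inadequate baseline. Reporter-only wells will reveal leaky GFP, and early staining should confirm that the label is confined to acinar cells. Support for the labelling gain is still thin, so she should also infect some of that donor's tissue warm overnight and use constitutive GFP adenovirus to verify delivery.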